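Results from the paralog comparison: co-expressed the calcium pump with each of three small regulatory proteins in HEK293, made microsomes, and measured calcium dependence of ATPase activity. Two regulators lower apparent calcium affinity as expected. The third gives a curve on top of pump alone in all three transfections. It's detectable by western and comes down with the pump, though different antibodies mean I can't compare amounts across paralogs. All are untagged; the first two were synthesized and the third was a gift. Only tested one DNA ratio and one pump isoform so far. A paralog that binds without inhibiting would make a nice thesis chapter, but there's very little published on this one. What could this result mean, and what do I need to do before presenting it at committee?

It could be a real noninhibitory binder, but first I'd rule out a faulty construct or too little regulator. Three transfections would reproduce either problem, and a small bound fraction can give a positive pulldown.

Before committee, I'd do these in order:

- Sequence the whole gift plasmid. It could carry a loss-of-function mutation, a phosphomimetic or another species' sequence and still blot and bind. Resynthesize it in the same backbone as the others if anything differs, including the bases just before the ATG. Cloning leftovers there may shift initiation to a later methionine, giving a shortened protein that could bind without inhibiting.
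- If it has an early in-frame methionine, make a control that deliberately starts there and compare them on a Tricine gel. A matching band or doublet suggests truncation, which mass spectrometry can confirm.
- Titrate regulator DNA to about four to eight times your current ratio, keeping total DNA constant and including a known inhibitor. Synthetic peptide standards would let you compare molar amounts across antibodies.
- Add an unrelated membrane protein as a pulldown control, since hydrophobic proteins can associate in detergent.
- Compare both calcium affinity and Vmax per amount of pump, because normalized curves hide changes in Vmax.
- Try the pump isoform from this paralog's native tissue.

If the result holds, coexpress it with an inhibitory paralog. Relief of inhibition would suggest competition for the same site, as with DWORF and phospholamban, and would make a strong chapter. Phosphatase treatment and calcium uptake measurements would also test for silencing by phosphorylation and for uncoupling.

For now, present it as associating with the pump, with no detectable affinity shift under the one condition tested.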